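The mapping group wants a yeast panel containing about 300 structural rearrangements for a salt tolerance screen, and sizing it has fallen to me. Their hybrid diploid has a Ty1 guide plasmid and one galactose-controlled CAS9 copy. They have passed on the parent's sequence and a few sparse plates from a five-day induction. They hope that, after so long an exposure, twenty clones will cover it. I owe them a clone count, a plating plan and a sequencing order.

Survivors of days of cutting carry about as many alterations as cells cut for a few hours. Most have lost CAS9, probably because cutting drives the loss of heterozygosity (LOH) and chromosome loss that can remove it. They would then stop changing, while cells that keep cutting mostly die. I should therefore treat these colonies as modestly altered.

At roughly three alterations per clone, excluding aneuploidy, and with about half structural, I get 1.5 rearrangements each. Twenty clones would supply only about 30. The panel needs 300 ÷ 1.5, or about 200 clones, under either regimen.

1. I will make new clones with two to four hours of galactose followed by glucose, which most cells survive. I have no evidence that repeating the pulse would help.
2. If the group prefers continuous induction, I will plate about a thousand times more cells. That means around 200,000 for 200 colonies, plus a margin.
3. I will genotype CAS9 and keep the clones that lack it, including those on the existing plates. The event that removed it gets its own column, because it was selected.
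4. I will remove the guide plasmid before analysis, since glucose does not fully silence CAS9.
5. I will order pilot sequencing first, counting a paired terminal deletion and duplication as one candidate. Long reads or chromosome gels will confirm candidates and find balanced events.
6. I will check that nearly all deletion and duplication breakpoints fall in the targeted repeats. Most LOH breakpoints will lie elsewhere, which alone does not indicate off-target cutting.
7. If anyone wants a rate, I will use pulsed clones only, dividing events by clones and assuming one division. Persisting Cas9 makes that approximate, and the five-day clones have no known effective exposure.

My planning figures come from limited evidence in one diploid background. The final order will be 300 divided by our pilot's mean number of rearrangements per clone.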